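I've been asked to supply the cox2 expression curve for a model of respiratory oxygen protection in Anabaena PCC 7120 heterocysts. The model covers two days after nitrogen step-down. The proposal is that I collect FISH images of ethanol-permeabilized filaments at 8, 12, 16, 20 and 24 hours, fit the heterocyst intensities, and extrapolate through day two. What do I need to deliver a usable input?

I should measure day two directly, with a collection at 48 hours and a few on the way there. In this preparation, cox2 signal persists to about 20 hours, disappears at 24 and is present again at 48. A fit ending at 24 would fall to zero and tell the model that mature heterocysts stop making this oxidase transcript. The oxygen predictions would inherit that mistake.

I also need to know which points deserve fitting. I'll split each fixed sample among the cox2 probe, a ribosomal RNA probe and no probe. If the ribosomal probe stains vegetative neighbors while heterocysts stay dark, that time enters the table as missing. Any decline I want to call real will need RT-qPCR support.

The late signal mustn't automatically go into the model's young-cell class, since some of those cells look completely mature. I'll assign stages with the FISH channel hidden, using pigment loss and envelope thickness.

I'm setting up enough culture for two days and dropping the extrapolation.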